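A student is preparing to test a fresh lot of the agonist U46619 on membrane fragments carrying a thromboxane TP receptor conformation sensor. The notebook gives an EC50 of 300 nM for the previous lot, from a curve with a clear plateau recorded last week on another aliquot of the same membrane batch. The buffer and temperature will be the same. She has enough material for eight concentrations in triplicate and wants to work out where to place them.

A conformation sensor reports receptor state without amplification. With a Hill slope of one, concentration A therefore gives a fractional response f = A/(A + K), where K is the EC50 in that preparation.

Write K = sR, where R is the reference EC50 and s is any shift between preparations. Rearranging gives A = sRf/(1 − f). Covering about 10% to 90% of the response thus requires concentrations from sR/9 to 9sR, so the placement depends on s.

When R comes from intact cells and a prostanoid receptor is then assayed in membranes, affinity itself often falls, and s may be 10 to 30. Findings differ among laboratories, so anyone making that transfer should check both preparations side by side.

Here, however, R came from the same membrane batch. Any effect of disruption is already included in the 300 nM, and the expected s is one.

She should bracket the known value as usual, using 10, 30, 100, 300, 1,000, 3,000, 10,000 and 30,000 nM. She can then confirm the plateau and fit the curve.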